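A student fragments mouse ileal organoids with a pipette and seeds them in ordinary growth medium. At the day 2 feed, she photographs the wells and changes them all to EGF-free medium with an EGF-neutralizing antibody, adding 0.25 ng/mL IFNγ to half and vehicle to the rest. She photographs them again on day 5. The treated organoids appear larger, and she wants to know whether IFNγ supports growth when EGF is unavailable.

**1. What would a hasty verdict that passaging spoiled this experiment get wrong?**

It would discard a valid comparison. Passaging distorts the response when IFNγ is added within minutes of disruption, because injured fragments establish less often even at 0.25 ng/mL. Vehicle wells cannot correct that combined effect. About 90 minutes without cytokine is enough to avoid it, and her organoids had two days.

**2. How should she analyze the photographs?**

She should make the ordinary comparison with vehicle. For each well, she divides mean organoid area on day 5 by mean area on day 2, and then compares these fold changes between treatments across independent cultures. She should also report viable counts, which mainly describe survival.

**3. What can she conclude if the difference holds?**

She can conclude that IFNγ supports the growth of established organoids deprived of EGF. Her three-day treatment is shorter than the five days known to reduce stem cells, so the schedule needs no change. Her claim should stay within the dose and duration tested.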